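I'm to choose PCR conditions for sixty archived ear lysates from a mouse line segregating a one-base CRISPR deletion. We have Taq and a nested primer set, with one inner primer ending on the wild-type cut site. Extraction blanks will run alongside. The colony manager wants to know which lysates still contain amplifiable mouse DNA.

That primer is only slightly mismatched to the mutant, and things nominally shut down often work a little. A switched-off transposition enzyme can still wipe out its bacterial hosts, probably because leaky expression takes a toll every generation. Here, at 1.5 mM MgCl₂, Taq may well turn weak priming on the deletion into a band.

To mislead me, though, that band would have to be read as "wild type present". For genotyping I'd check both hotter annealing and 0.8–1.0 mM MgCl₂ on known mutants, since labs differ over what suffices. But I'm only asked whether the DNA amplifies, and either allele answers truthfully.

I'll use ordinary master mix at the usual annealing temperature and, provided the blanks are clean, pass every lysate giving the right-sized band in either round, since the outer primers match both alleles.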